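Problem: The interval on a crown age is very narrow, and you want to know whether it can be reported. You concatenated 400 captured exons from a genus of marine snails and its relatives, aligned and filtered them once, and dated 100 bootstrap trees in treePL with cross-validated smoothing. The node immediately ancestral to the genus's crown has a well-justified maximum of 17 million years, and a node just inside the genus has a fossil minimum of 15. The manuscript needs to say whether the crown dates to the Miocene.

Report the age with its bootstrap interval, and state that it is conditional on the calibrations. Re-dating under other alignments and sample filters matters when an age is scaled from a distant calibration, because processing can change relative branch lengths without changing relationships, and bootstraps of one alignment cannot reveal that. Here, the neighboring constraints hold the crown between 15 and 17 million years. No realignment could move it outside that window, all of which is Miocene. A narrow interval is expected, so cite the evidence for both bounds and proceed.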